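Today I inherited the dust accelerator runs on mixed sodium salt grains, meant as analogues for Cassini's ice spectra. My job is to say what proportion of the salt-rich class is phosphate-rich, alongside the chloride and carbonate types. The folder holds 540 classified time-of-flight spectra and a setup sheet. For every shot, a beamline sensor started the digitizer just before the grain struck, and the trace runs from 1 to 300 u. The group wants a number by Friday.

Use all 540 spectra and take the ordinary fraction. I would hesitate with Cassini's flight data, where many recordings begin only when Na⁺ arrives and therefore omit it. Phosphate grains can then fail the salt-rich criteria while chlorides and carbonates pass on their clusters, so comparisons belong among impact-triggered events. Here, though, the beamline sensor opened every trace before any ions formed. Each grain had its sodium line available for classification, and I have no reason to subset. I'll count the phosphate spectra, divide by 540 and add an exact binomial interval.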